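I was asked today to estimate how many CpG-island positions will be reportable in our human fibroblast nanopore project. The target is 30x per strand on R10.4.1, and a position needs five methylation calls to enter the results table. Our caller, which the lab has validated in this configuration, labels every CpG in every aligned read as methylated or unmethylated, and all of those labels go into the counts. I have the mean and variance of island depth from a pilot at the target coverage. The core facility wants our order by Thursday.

Is there any reason a depth model would mislead me here? It does mislead when a pipeline throws out low-confidence calls before applying the minimum. Those rejections pile up at certain sites, especially in islands, so a position can have dozens of reads and still lack five usable calls. In that case I would need to compare total and passing calls site by site within each genomic context.

Our pipeline counts every label, though. Usable calls equal total calls at each position, and a site can only miss the minimum by having too few reads. The ordinary coverage calculation answers the question.

I will take the pilot's island mean m and variance s². If they are close, I will use a Poisson distribution. If the variance is larger, I will use a negative binomial with mean m and size m²/(s² − m). Summing the probabilities of zero through four calls gives the missing fraction, and the remainder is reportable. That estimate goes with Thursday's order, with no further allowance.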